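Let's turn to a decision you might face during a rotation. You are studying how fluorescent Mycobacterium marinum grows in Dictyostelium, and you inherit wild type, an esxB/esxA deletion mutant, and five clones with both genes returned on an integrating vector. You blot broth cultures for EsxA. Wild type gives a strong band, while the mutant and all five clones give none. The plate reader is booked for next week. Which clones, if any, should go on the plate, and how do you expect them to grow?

Take clones that are genetically correct, and provisionally expect them to grow about as well as wild type. Growth in amoebae appears to need very little EsxA, less than a blot may detect. That strong band proves only that you can see wild-type amounts. An antibody raised against the M. tuberculosis protein may miss small quantities, and expression in broth may differ from expression during infection. If you predict mutant-like growth from an empty lane, you can be wrong by nearly the whole gap between the strains.

So begin with genotype. Drop clones with incorrect integration, a mutated insert, an intact native locus, or poor broth growth. Keep the rest, band or no band.

Next, describe expression. Probe lysates and filtrates for both proteins, with long exposures beside the mutant, and dilute wild-type lysate to find your detection limit. A trace of EsxB indirectly supports EsxA production, because they are coexpressed.

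Choose two or three verified clones before infecting, and report them all. Run them beside wild type and the mutant, following fluorescence for about 72 hours at 25°C in at least three independent experiments. Check that starting loads are similar, and divide each curve by its first value.

Using fold change at a time chosen beforehand, calculate (complement − mutant)/(wild type − mutant). Zero means no rescue and one means full rescue. Your uncertainty comes from variation between experiments. Accept a clone that reproducibly exceeds the mutant and approaches wild type, and report expression separately.

If rescue fails, check the envelope lipid PDIM by thin-layer chromatography. Hemolysis cannot substitute, because bacteria lacking PDIM can lyse red cells normally yet grow poorly in amoebae.

The direct evidence here is thin and the minimum amount of EsxA is unknown, so each clone must prove itself in the infection. Even then, secretion, hemolysis, vacuole damage, and virulence in animals need their own measurements.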